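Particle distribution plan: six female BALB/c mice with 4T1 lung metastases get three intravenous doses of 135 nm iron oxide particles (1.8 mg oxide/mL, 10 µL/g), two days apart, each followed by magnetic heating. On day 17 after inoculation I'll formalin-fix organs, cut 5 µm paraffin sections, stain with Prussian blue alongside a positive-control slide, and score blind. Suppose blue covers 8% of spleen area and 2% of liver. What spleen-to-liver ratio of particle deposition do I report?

The arithmetic gives four, but that is a particle ratio only if nearly all the blue comes from your injections. Prussian blue also stains haemosiderin, which red pulp macrophages accumulate as they recycle red cells. Adult female BALB/c spleens normally stain readily, whereas their livers stain very little, so the background will not cancel. Your positive-control slide shows that the stain works but cannot identify the source of the iron.

Could the dose swamp that background? A 20 g mouse receives about 1.1 mg of oxide in total, or roughly 0.8 mg of iron. If the spleen takes up something like 5 to 15%, it gains 40 to 120 µg. Its own stores are, also roughly, tens of micrograms to over a hundred, so the two are comparable. If half your splenic blue were endogenous, the ratio would fall from four to two. The tumour makes the baseline harder to guess, because 4T1 causes marked splenic enlargement and extramedullary haematopoiesis, which can dilute or mobilise the stores.

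Stained area also differs from the amount deposited. A macrophage packed with particles may cover little more area than a lightly loaded one, and the liver is heavier than even an enlarged spleen. The liver could therefore hold most of the dose while looking less blue.

I wouldn't report a deposition ratio from these data. Report 8% and 2% as iron-positive area, including endogenous iron, with the fourfold difference probably overstating the spleen's preference for particles. Add tumour-matched mice given vehicle and the same field exposure, collected on day 17. Weigh the organs, measure iron in unfixed portions by ICP, and subtract each organ's control value before calculating ratios per gram and per organ. Magnetometry would separate particles from native iron more directly.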